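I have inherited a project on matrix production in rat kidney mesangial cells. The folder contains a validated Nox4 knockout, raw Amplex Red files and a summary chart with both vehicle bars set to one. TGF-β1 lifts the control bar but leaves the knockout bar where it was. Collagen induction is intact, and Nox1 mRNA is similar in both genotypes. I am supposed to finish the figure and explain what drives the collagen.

Both vehicle bars equal one, so this chart cannot tell me which cells make more peroxide. The knockout could be flat because production has collapsed, or because it is already high without stimulation.

I will return to the standard curve and calculate rate = H₂O₂ / (mg protein × hours), putting all four groups on one axis. If I need fresh samples, I will use vehicle or 2 ng/mL TGF-β1 for 24 hours. Low, flat output would mean depletion worked. High, flat output would send me looking for another source.

Steady Nox1 mRNA does not clear that enzyme, because its activity depends on partners. After NOX4 loss, NOX1 can maintain elevated basal H₂O₂ with no change in expression, while the shared subunit p22phox increases. I will therefore profile Cyba, which encodes p22phox, with Noxo1, Noxa1, Rac1, the NOX2 partners and the remaining NOX and DUOX isoforms. I will confirm changes by immunoblot and keep every detectable isoform as a candidate.

Then I will treat the knockout with diphenyleneiodonium, starting near 2.5 µM, and measure H₂O₂ at 24 hours and collagen at 48. Losing both would suggest another oxidase, but the drug hits other flavoproteins, so I need viability measurements and genetic confirmation.

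That confirmation will be siRNA against the candidate in the knockout, with both peroxide and collagen induction required to fall. Transient silencing comes first because a stable double knockout may not be recoverable. Finally, I will run single and combined knockdowns in unedited cells and a second line. If only the combination blocks induction, the redundancy is more than an editing adaptation.

The evidence comes from stellate cells and other labs' results are mixed, so I must check rather than assume. Even the role of p22phox is a hypothesis, which I could test by lowering it to control levels. I will consider oxidase independence only if collagen induction survives demonstrably suppressed output.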